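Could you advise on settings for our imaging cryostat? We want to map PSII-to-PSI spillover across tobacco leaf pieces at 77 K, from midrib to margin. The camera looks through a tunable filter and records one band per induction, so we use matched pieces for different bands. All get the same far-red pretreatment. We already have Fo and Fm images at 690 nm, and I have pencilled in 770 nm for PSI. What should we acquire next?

Scan before committing to 770 nm. PSII's long emission tail persists after the PSI band fades, so your camera would map some of it as spillover.

Using fresh pieces, image Fm and R = Fv/Fm in 10 nm steps across 730–780 nm, correcting Fm for spectral sensitivity. Map PSI where R bottoms out, probably around 750 nm.

Some PSII light remains there. For each region, fit R(λ) = γR690 + (1 − γ)RI, with PSII share γ = (a + bλ)/Fm(λ), solving for a, b and PSI's own ratio, RI. Then map spillover as (R/R690 − γ)/(1 − γ).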